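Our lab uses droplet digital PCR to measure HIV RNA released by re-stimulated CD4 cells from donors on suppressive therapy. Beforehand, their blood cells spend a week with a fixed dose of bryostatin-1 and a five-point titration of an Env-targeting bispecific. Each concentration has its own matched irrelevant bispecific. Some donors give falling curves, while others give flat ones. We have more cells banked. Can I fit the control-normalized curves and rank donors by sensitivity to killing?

Normalizing each dose to its control is customary, but it conceals whatever bryostatin-1 did to every well. PKC agonist pretreatment alone can reduce re-stimulated RNA in some donors. A flat curve could mean either that the bispecific failed or that the responsive cells were already lost or unresponsive. Extra doses and precise droplet counts cannot separate those explanations.

Rerun each donor with two additional replicated conditions, vehicle and bryostatin-1 alone. Keep antiretrovirals present and re-stimulate equal viable CD4 numbers throughout. Divide the bryostatin-only median by the vehicle median, and flag decreases beyond replicate variation under a rule chosen before viewing the new curves.

Next, verify that the irrelevant bispecific tracks bryostatin-1 alone and leaves enough copies to quantify a further decline. At each dose, compute 100 × (1 − active/control).

Show all curves, together and separated by flag. A flat curve from a flagged donor leaves sensitivity undetermined, so do not rank that person as resistant. Support for this effect is limited, and your added wells will show whether it occurs with your agonist.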